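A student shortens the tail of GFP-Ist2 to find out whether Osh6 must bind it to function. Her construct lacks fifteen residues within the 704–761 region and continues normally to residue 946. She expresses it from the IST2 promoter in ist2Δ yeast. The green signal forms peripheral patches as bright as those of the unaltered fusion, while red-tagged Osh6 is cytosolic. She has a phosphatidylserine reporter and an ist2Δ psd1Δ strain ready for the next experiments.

She should keep this construct and analyze it as an ordinary binding mutant.

**Question 1. Why is it reasonable to go ahead with this shortened tail?**

Trouble arises when a deletion removes one of Ist2's membrane attachments and leaves its long disordered linker free. Ist2 ending at residue 877, for example, tends to mislocalize and seemingly aggregate, so its phenotypes may reflect a shortage of functional protein. Her deletion is internal. The transmembrane domain and the plasma-membrane-binding end are both present, and the linker remains nearly full length. The cause of that problem is absent, as the bright peripheral patches also suggest. She needs neither a replacement anchor nor a graft onto another protein.

**Question 2. Which steps should she carry out?**

First, she should image several transformants beside full-length Ist2 at the same settings and confirm that the patches overlap a tricalbin. Outcomes with engineered tethers differ among labs, so this usual check is worth making in her own strain. Second, she should measure the Osh6 cortex-to-cytosol ratio with the mutant, full-length Ist2 and empty vector. The comparison matters because part of the Osh6 pool is cytosolic even in normal cells. Third, she should score the reporter's distribution in those three conditions. Fourth, she should put the plasmids into ist2Δ psd1Δ cells and spot serial dilutions on medium with and without ethanolamine. The supplemented plate shows whether the cells can grow when the need for this transport route is bypassed.

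**Question 3. How should she read the outcome?**

If the mutant reaches contacts but fails to recruit Osh6, distribute the reporter normally or support growth without ethanolamine, the straightforward conclusion holds: Osh6 needs its interaction with Ist2 for efficient phosphatidylserine transport. If transport and growth remain normal, then strong cortical recruitment is unnecessary under her conditions, although weak residual binding could still be contributing.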